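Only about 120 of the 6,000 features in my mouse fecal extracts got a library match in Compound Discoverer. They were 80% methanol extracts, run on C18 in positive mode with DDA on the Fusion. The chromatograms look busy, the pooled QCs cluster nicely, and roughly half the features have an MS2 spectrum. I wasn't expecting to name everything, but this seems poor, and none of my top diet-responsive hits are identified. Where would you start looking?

That rate is fairly normal for feces. You've matched about 4% of the features with MS2, many features are adducts or in-source fragments, and libraries cover microbial and dietary metabolites poorly. I'd start with your top 20 diet hits and work through these in order:

- Check that each is the parent ion, is absent from blanks and has a clean MS2 spectrum. Where spectra are missing or weak, reinject the richest sample with an inclusion list and several collision energies, adding negative mode for bile acids and phenolics.
- Look for expected compounds such as tryptophan and phenylalanine. If good spectra aren't matching, check mass error and adduct assignments, and relax the collision energy filter. If fragments are missing from the mirror plots, check the energy and MS2 scan range with standards. The Fusion's Orbitrap HCD scans can lose fragments above roughly five times the first mass. This may not affect yours, so if you start at m/z 50, see whether 85 restores a heavier standard's large fragments.
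- Search GNPS, MoNA and MassBank, including the GNPS bile acid libraries, and turn on mzCloud similarity searching to find relatives.
- Run the remainder through SIRIUS with CSI:FingerID and CANOPUS for formulas, candidates and compound classes.

Extract and run the diets themselves too, since your strongest hits may be food components passing straight through. Buy standards for the few that carry your conclusions, confirm retention time and MS2, and report the rest by class or as unknowns.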